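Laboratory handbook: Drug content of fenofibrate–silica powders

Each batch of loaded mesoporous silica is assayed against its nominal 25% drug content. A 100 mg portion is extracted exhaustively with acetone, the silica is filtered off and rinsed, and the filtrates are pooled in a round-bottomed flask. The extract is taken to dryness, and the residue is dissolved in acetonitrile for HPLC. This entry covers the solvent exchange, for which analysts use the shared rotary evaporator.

The silica has already been filtered off, so no pores are being loaded. Atmospheric boiling matters during loading, when cool evaporation can leave crystals that slow the powder's release.

1. Evaporate at 40 °C under vacuum as usual, because the residue's solid form has no bearing on this assay.
2. Dissolve the residue completely in acetonitrile, since crystalline and amorphous fenofibrate give identical solutions.
3. Transfer with rinses to a volumetric flask, make up to the mark and dilute into the calibration range, because the result depends on recovering all the drug.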